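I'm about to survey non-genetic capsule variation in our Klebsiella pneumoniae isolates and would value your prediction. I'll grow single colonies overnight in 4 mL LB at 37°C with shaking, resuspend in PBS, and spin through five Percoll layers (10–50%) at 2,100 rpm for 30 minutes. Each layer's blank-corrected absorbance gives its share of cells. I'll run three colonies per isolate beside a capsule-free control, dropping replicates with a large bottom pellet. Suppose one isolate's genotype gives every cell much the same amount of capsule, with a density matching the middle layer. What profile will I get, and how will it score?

A cell of this isolate spends the night dividing and then sitting in stationary phase, surrounded by relatives with much the same capsule. Some will acquire capsule mutations, and capsule-free mutants can have an advantage in LB. To create a false second peak, however, they would need to reach at least several percent of the culture. Starting from a single colony, with only about ten further generations in broth, rare mutants are unlikely to get that far. An early jackpot would usually affect one colony of the three, and capsule-free descendants would form the bottom pellet that triggers exclusion.

The cell is next moved into PBS. It loses some loose slime but keeps its attached capsule, and without nutrients it has little opportunity to remodel that capsule during the wait or spin. Percoll is osmotically mild when made up in saline, so the cell should enter the gradient in essentially the state of interest.

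During the spin, it sinks through the 10% and 20% layers and slows as its density advantage disappears. At very roughly 800 g, depending on the rotor, a micron-sized cell can cover centimetres in half an hour, which should suffice for short layers. It stops on entering the 30% layer, so the band may sit near that layer's upper boundary. Small differences in cell density and imperfect collection will put some signal into neighbouring fractions. Cutting through the band could exaggerate this, so each interface should be collected consistently with the layer beneath it.

The expected profile is one dominant peak in the middle, 30% fraction, with small shoulders and little pellet, while the capsule-free control goes to the bottom. The replicates should be retained, and the isolate should score as homogeneous, with low but not exactly zero spread.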